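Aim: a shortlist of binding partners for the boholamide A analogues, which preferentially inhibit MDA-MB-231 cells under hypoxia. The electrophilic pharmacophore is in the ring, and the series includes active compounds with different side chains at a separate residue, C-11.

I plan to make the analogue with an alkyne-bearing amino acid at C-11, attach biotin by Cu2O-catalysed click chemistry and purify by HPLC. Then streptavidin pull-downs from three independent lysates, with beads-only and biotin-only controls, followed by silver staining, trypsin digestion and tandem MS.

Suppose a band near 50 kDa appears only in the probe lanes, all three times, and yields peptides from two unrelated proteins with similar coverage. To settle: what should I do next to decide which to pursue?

A gel slice often contains several proteins, and sequence coverage reflects abundance and digestibility, so it cannot rank these two. Abundant proteins such as tubulin and EF1A also run near 50 kDa. My controls exclude binding to beads or biotin, but either candidate could still be sticking to the greasy probe or accompanying a true partner. C-11 tolerates different side chains, so it is a reasonable attachment point.

The useful distinction is whether the untagged active compound occupies the same site. Since the ring electrophile probably binds covalently, the competitor must go in first. Specific binding should fall with increasing competitor, while nonspecific binding should persist. An inactive analogue with the electrophile reduced should compete poorly. Both proteins may pass, in which case knockdown under hypoxia and normoxia can test their relevance.

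Next, I will repeat the pull-down after preincubating lysate with vehicle or a roughly 10- to 50-fold excess of active or inactive analogue, blot for each candidate, and pursue whichever is selectively competed by the active compound.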